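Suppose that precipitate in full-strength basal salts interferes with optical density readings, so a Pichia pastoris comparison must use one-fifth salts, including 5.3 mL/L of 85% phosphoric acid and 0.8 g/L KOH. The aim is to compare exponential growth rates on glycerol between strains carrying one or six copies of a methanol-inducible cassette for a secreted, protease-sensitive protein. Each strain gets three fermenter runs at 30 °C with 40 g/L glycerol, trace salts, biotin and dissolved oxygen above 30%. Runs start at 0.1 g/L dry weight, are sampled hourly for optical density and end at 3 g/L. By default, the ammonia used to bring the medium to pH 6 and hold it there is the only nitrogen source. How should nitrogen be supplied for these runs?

Ammonia is both titrant and nitrogen source here, so the acid in the medium sets the starting nitrogen supply. Diluting the salts fivefold cuts that supply too, and I need to see whether enough remains.

Phosphoric acid at 85% is about 14.7 M, so 5.3 mL/L gives 78 mM. Reaching pH 6 takes roughly 1.1 equivalents of base, or 86 mM. KOH supplies about 14 mM, leaving around 70 mM for ammonia, which is 1 g/L of nitrogen. Making 2.9 g/L of biomass at about 9% nitrogen takes 0.26 g/L. That gives me nearly a fourfold supply before any pH control, and ammonium assimilation releases protons, so the controller will replace roughly what is consumed.

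Could aeration strip it out? At pH 6, more than three units below the pKa, under 0.1% is free ammonia, so stripping and free-ammonia toxicity should both be negligible. A faster strain will call for base sooner, but both should see nearly constant ammonium, far above limiting levels. Replacing about 19 mM takes only a millilitre or two of concentrated ammonia per litre, too little to distort optical density.

The phosphoric acid is also the phosphorus source, providing 2.4 g/L against a need below 0.1 g/L. KOH provides about 0.5 g/L of potassium, again several times the need. Growth should use only about 6 of the 40 g/L of glycerol, so the cultures stay carbon-replete. With excess glycerol and no methanol, the cassette should remain repressed, leaving little product to drain nitrogen or be degraded, and the readout is growth anyway. Adding peptone or casamino acids to protect the protein would supply carbon and alter the rates being compared, while ammonium sulfate would add salt without relieving any shortage.

I'll keep the default, with the ammonia used to reach and hold pH 6 as the only nitrogen source for all six runs.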